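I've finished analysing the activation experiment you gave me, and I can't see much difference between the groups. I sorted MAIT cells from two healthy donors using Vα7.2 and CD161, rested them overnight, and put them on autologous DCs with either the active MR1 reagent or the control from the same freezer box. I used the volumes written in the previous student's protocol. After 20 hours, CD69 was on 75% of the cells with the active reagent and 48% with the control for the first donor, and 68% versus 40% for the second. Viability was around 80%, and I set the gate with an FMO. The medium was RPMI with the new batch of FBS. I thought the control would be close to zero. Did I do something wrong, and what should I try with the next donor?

I don't see an obvious mistake, and both donors show a 27 to 28 point increase with the active reagent, so there is probably a real response on top of a high background. These are the causes I'd consider, likeliest first:

- The baseline is probably already high. Resting MAIT cells can express some CD69, and sorting with anti-Vα7.2 engages the TCR. An FMO accounts for neither, so compare with untreated cells and look at median fluorescence too. Try that on your existing files, as it may separate the groups better.
- The DCs or new FBS may be stimulating the cells through cytokines. Compare with the old serum batch or human AB serum.
- The dose may be too high, since the old volumes only hold if the stocks match. Check the labels for identity and concentration, then titrate both reagents equally. The control should usually be 6-FP or acetyl-6-FP, either free or loaded on MR1. With DCs, high doses of MR1/6-FP tetramer can themselves stimulate a MAIT clone, and the titration will tell you whether your sorted cells do the same.

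With the next donor, stain for CD69 before sorting and after the rest. Then set up MAIT cells alone and with untreated DCs, each in both sera, plus cocultures with each reagent at your current dose and at 1:10, 1:100 and 1:1,000. If they are MR1 tetramers or monomers, continue below 0.1 pM, since DCs need very little, and choose a dose where only the active reagent exceeds the untreated coculture. About 10,000 MAIT cells and 10,000 DCs per round-bottom well is a reasonable start. Use duplicates and a CD3/CD28 positive control if numbers allow, but prioritise the coculture without reagent.

CD69 that rises before coculture points to the sort or resting medium, a rise with untreated DCs points to the DCs, and a rise only with control reagent points to its dose or purity. Add CD137 or CD25, which usually have lower baselines.

If the background stays high, try unsorted PBMCs and measure intracellular TNF and IFN-γ after six hours, with brefeldin A for the last four. Keep the first two donors' data, as they're still useful.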